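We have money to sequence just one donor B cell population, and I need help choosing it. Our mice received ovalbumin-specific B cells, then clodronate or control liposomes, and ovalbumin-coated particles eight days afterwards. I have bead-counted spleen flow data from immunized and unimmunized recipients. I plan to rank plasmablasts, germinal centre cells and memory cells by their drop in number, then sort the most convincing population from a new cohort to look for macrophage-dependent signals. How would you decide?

First establish whether any population has a selective defect. Clodronate can leave far fewer B cells overall, even after eight days. All three candidates could then look impaired, and you could spend your budget on one that was primed normally.

1. Plot total B cells per spleen, retaining CD138-positive cells with low CD19, and record any loss as its own result. Check this directly, because the supporting evidence is narrow and other groups' experience varies.

2. If the pool contracted, score each candidate as 100 × its events ÷ B cell events in that spleen. Use host B cells when donors make up much of the gate.

3. Validate the score in unimmunized mice, where donor frequencies should be comparable across treatments. If donor counts are comparable instead, keep counts. If neither is, divide responding counts by the treatment's mean unimmunized donor count.

4. Compare log scores, allowing for experiment as a block, and calculate each candidate's share of donor cells.

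Sequence the population most clearly reduced in both score and share. If all three simply follow the pool, postpone sequencing, because you have no evidence yet of a specific macrophage requirement.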